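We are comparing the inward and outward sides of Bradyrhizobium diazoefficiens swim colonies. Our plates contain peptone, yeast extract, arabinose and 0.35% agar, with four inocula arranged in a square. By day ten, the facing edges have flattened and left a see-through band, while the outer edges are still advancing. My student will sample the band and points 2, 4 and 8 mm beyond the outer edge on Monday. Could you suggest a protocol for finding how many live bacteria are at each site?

The pattern you see forms where swimming cells become numerous enough to stand out from the gel. A shallow, cloudy layer can mask a large population, and some cells seem to move ahead without multiplying to full density. How much each effect contributes is unresolved, but the visible outline is not the population's boundary.

Your student should therefore prepare for roughly 10⁸ CFU/ml in the band and 10⁷ at 4 mm. Assuming that the outline marks 10⁷–10⁸ cells/ml, with a steep exponential drop outside, would put the latter near 10⁵, about 100 times too low. These guides come from just one strain and cannot be interpolated to 2 or 8 mm, so those sites need their own counts.

On a pilot plate, add more distant sites to find where counts become undetectable, and include the visible edge and the centre. Work from outside to inside with a new tip for each sample, taking the band before any turbid agar. Process agar from a plate that was never inoculated as the blank.

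Transfer 100 µl from each site to 900 µl of sterile diluent. Release the cells with 30 seconds of vortexing, 10 minutes of shaking and a final vortex. Counting that tube as 10⁻¹, spot 20 µl in triplicate from 10⁻² through 10⁻⁶ for transparent sites, and through 10⁻⁸ for cloudy ones.

Read the drops about five days later and use CFU/ml = mean colonies/(0.02 × total dilution). For example, 30 colonies at 10⁻⁴ would mean 1.5 × 10⁷ CFU/ml. Trim the series for later plates accordingly.

Do not discard high values as contamination from the tip until you have looked for cells in place, using a fluorescently tagged strain. Likewise, the band need not be a zone of death. Check it with a live/dead stain and for outgrowth in fresh medium, because it can contain living cells whose growth and movement are held back.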